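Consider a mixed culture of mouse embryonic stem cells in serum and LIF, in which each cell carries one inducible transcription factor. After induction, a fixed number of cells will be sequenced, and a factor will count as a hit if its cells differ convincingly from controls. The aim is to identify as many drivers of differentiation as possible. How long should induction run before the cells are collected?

Potent factors often lower their cells' net growth. For a rare factor with net growth rate r, in a pool growing at rate R, its sampled count is roughly n(t) = n(0) × exp[−(R − r)t]. Only the gap between the rates enters, whether differentiation or overexpression toxicity creates it.

Detection requires both an expression shift and enough cells. Many potent factors supply the shift within 24 hours, while their counts can keep falling, so days 3 and 5 yield fewer hits. Therefore, collect the main sample at about 24 hours, and add a later one for slow responders.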